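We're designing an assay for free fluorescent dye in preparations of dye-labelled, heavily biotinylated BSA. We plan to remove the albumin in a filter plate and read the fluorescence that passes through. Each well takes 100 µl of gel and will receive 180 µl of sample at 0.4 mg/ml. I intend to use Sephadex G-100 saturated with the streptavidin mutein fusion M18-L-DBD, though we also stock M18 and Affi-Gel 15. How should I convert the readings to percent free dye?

Change the resin first, or escaped albumin will be counted as free dye. Each well receives 72 µg of BSA. The fusion resin holds about 0.5 mg/ml, or 50 µg per well, so roughly 30% or more would pass through even from a preparation containing no free dye.

Capacity is ligand density multiplied by targets bound per ligand. Although the fusion is oriented, Sephadex carries too little of it, and amine-coupled M18 holds about twice as much heavily biotinylated BSA.

1. Amine-couple 1 mg of M18 per ml of Affi-Gel 15, giving up to about 100 µg of capacity per well.
2. Check your dye-labelled material by overloading one bed and a ligand-free blank for the assay's contact time. Subtract flow-through and wash protein from the input, and correct for the blank.
3. At the working load, confirm that albumin is absent from the filtrate and that a free-dye standard is recovered.

Then use the Affi-Gel wells, and report 100 × dye in the pooled filtrate and washes ÷ total dye applied, using appropriate standards for each.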